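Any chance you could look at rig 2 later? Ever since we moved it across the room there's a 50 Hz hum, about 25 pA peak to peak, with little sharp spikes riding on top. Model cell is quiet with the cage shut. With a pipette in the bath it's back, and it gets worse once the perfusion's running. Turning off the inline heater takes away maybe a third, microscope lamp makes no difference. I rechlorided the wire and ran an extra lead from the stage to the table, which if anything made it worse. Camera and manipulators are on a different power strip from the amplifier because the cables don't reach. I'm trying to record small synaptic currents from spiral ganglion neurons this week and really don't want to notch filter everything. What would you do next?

My bet is that the perfusion line is carrying mains pickup into the bath, helped by a ground loop from the move. The quiet model cell largely clears the amplifier and headstage.

Remove the extra stage lead first, since it probably added a loop. Then, with a pipette in the bath and the cage shut, watch the trace while you lift out the inflow and suction lines in turn. If the hum drops, put a drip chamber in the inflow, break up the fluid column to waste, and keep the tubing short and shielded. Unplug the pump too, as it could be making the spikes.

Next, get an extension lead and run everything from the amplifier's outlet. Ground the cage, table, microscope and heater shield once each to a single point connected to signal ground, with the bath electrode going only to the headstage. Leave mains protective earths intact.

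For any remaining spikes, unplug the camera, manipulator and heater supplies one at a time at the wall, since they can radiate when switched off. Move offenders away from the cage. Also dry any salt creep under the chamber, which can make a second ground path.

Aim for no visible hum in a line-triggered average. If time runs out, use gravity perfusion with the heater unplugged, provided room temperature suits the experiment, or borrow a Hum Bug.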